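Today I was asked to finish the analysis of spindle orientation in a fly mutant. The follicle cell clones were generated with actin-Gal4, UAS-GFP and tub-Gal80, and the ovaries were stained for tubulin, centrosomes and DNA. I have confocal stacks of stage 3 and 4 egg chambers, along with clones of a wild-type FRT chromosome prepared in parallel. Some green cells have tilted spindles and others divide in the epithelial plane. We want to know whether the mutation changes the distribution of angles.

Can I take green to mean mutant here? With this driver, the concern is that follicle cells still carrying Gal80 can light up from stage 6 onward, probably because Gal4 outgrows its repressor. That is an informal observation, but in older chambers it would make me want an independent marker, since falsely green cells make a strong defect look partial. These chambers are at stages 3 and 4, before that problem begins. I can score them by GFP in the ordinary way.

The other way to get a false clone is dissection damage, which can strip GFP and some stains from cells that look intact. It calls for gentle handling and checks when a patch is identified by missing signal. My cells are identified by gaining GFP, and I am measuring the angle of a visible structure, so none of my calls rests on a loss.

I will proceed as follows.

1. I will code the filenames so that I cannot tell mutant from control, keeping a record of female, chamber and stage.

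2. I will find every green mitotic cell with both spindle poles inside the stack, using the same mitotic phase in both groups because spindles can move before they settle.

3. I will draw the line between the poles and measure its angle to the local epithelial plane in three dimensions, taking zero degrees as planar.

4. I will plot all the angles for mutant and control clones, so that the spread is visible as well as the centre.

5. I will compare genotypes with the female as the unit of replication and report the difference with its uncertainty.

The green cells with planar spindles stay in the mutant dataset. Even a randomly oriented spindle will sometimes lie near the plane, and those cells belong to the distribution I was asked to describe.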